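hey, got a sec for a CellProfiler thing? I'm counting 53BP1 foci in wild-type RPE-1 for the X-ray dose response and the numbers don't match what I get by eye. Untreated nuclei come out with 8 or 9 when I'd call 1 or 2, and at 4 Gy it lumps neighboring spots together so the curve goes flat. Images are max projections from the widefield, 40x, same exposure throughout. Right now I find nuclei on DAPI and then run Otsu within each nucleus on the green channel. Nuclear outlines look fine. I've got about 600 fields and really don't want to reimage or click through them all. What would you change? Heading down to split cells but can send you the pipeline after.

I'd replace the per-nucleus Otsu with one fixed threshold. Otsu splits every nucleus into bright and dim even when there are no foci, so it counts ordinary 53BP1 texture in your untreated cells. You shouldn't need to reimage.

First add EnhanceOrSuppressFeatures on green, choosing Speckles with a feature size slightly larger than a focus (try 6 to 10 pixels), and mask with your nuclei. In IdentifyPrimaryObjects, use a global Manual threshold just above the untreated background texture, with diameters around 3 to 12 pixels, adjusted to your foci. If staining varies between batches, try Robust Background instead.

For the merging, set both declumping and dividing lines to Intensity. Turn off automatic smoothing and maxima spacing, and start with smoothing at 1 to 2 pixels and minimum distance at 3. Then use RelateObjects for counts. Tune on about ten fields across the doses, check against 50 or so hand-counted nuclei from other fields, and run all 600 with the settings locked.

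If 4 Gy still flattens and you can't separate the spots by eye either, they're overlapping in the projection, so also report integrated focus intensity per nucleus. Do send the pipeline when you're back, ideally with an untreated and a 4 Gy image.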